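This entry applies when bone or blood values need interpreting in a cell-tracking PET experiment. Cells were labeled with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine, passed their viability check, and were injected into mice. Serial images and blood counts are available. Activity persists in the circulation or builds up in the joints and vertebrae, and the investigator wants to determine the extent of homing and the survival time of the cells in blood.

The standard practice is to read activity as cells and add killed-cell or free-isotope controls, but those controls only diagnose the error. Radiometal from dying cells still passes through blood into bone, where it can account for most of the signal. Repeat the experiment under chelation so that this metal is excreted.

1. Select the drug by isotope. For ⁸⁹Zr, inject 50 mg/kg deferoxamine into muscle, as oral absorption is poor. For ⁶⁸Ga, deferiprone is more effective, given at 26 mg/kg by gavage.
2. Dose 30 minutes ahead of the cells, then three times each day until scanning is complete. Do not wait for bone signal, because zirconium is difficult to dislodge. Obtain approval for the dosing and switch legs between injections.
3. Retain an unchelated cell group to estimate removable background. With ⁸⁹Zr, expect similar readings for about four hours. Bone signal should then climb without the drug and fall after about a day with it. Lungs should match, although other organs may read a little lower.
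4. Incubate labeled cells in chelator or buffer for 30 minutes and longer, including a detergent-lysed release control. Live cells should retain equal amounts in both.
5. Administer free radiometal with and without chelator to measure the residue. Expect most, but not all, bone uptake to disappear.
6. Convert donor-specific blood qPCR to percent injected dose per gram, which equals 100 × cells per gram ÷ cells injected. Look for a radioactivity-to-qPCR ratio of curve areas near one, and do not accept correlation as validation.
7. Separate marrow from bone for terminal counting. Signal from true homing should remain.

Persistent activity may include engulfed debris and does not establish viability. Experience covers only a few mice over a few days, with qPCR confirmation limited to blood, so test longer courses for tolerability. Chelation is untested for covalent surface labels and may be unsuitable in renal impairment or iron-sensitive experiments.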